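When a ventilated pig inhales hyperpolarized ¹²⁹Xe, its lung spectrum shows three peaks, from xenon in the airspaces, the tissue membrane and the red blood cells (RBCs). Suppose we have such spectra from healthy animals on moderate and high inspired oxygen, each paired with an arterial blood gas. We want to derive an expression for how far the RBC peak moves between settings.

Each reported shift is a resonance minus the gas reference, so D = RBC shift − membrane shift cancels reference movement. Since the membrane resonance barely responds to oxygen, ΔD isolates the RBC response.

If arterial saturation governed that response, ΔD would vanish in hyperoxia. Yet pig shifts decline with oxygenation, opposite to human shifts, and apparently continue after saturation. We therefore use arterial oxygen pressure, which keeps climbing: ΔD ≈ −k × ΔPaO₂. With k ≈ 0.01 ppm/mmHg, moving from 40% to 100% oxygen gives about −2 ppm. This coefficient is provisional, so refit it from your paired measurements.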